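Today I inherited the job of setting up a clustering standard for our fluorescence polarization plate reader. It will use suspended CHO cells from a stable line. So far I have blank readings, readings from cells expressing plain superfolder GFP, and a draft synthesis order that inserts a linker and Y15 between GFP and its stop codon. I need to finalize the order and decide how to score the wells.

The order needs changing. Appending the peptide is the easiest cloning, but Y15 can assemble poorly when nothing follows it. That is a property of the protein, so a plate reader will suffer just as a microscope would, and my standard could read much like plain GFP.

I will order full-length Y15, a short glycine linker and then GFP as my default, plus GFP, linker, Y15, HA as the alternative. Support for this rule is slim, so I will test both against the draft design at equal expression before making a line.

After subtracting untransfected-cell wells from each channel, I will compute anisotropy from the parallel and perpendicular signals as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. A good standard should give roughly half the r of plain GFP, while a central proline substitution in the tag should keep r high. Spinning down lysates will provide an independent check.

If we later switch to a strictly monomeric fluorophore, I should not reject low-anisotropy cells for lacking spots, since visible puncta seem to require the cargo to oligomerize too.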